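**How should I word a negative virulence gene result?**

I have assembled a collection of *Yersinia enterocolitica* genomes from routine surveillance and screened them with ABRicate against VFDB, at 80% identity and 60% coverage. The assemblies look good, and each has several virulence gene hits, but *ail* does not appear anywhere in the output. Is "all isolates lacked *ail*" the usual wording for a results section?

**Best answer**

Run a known *ail*-positive *Y. enterocolitica* genome through the identical command, and check your assemblies by annotation, before you write that sentence. At those settings, this screen can miss *ail* in every carrier of your species.

The likely reason is that the database represents the gene with another species' version, which is too different to pass the cutoff. Good assemblies cannot fix that. Your other hits only show that other references match, and even *Y. pseudotuberculosis ail* can be detected while yours is missed.

1. Look up the source species of the *ail* entry in your installed VFDB.
2. Screen a confirmed carrier, such as a biotype 4 genome. This is the decisive check, because if it gives no hit, your negatives tell you nothing.
3. Annotate the assemblies with Bakta and extract the candidates. You can also search with a *Y. enterocolitica ail* reference.
4. Align the candidates to that reference, since relatives such as OmpX can receive similar labels. Choose cutoffs that separate known carriers from non-carriers. Simply lowering them risks counting those relatives.
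5. Compare the calls with sequence type and other markers. Biotypes 2–5 usually have *ail*, *ystA* and a virulence plasmid, although the plasmid can be lost in culture. Biotype 1A usually has *ystB* instead. Finding *ystA* or plasmid genes without *ail* suggests a miss.

For now, write: "No *ail* hits were returned, but this screen can miss the gene in this species, so carriage is undetermined." Once you have checked, give the confirmed count, methods, database version, thresholds and control results. Do not infer biotype or harmlessness from *ail* alone, because some 1A strains carry it and their biotype's clinical role is unsettled.

The evidence covers just one database version and threshold pair, and the cause has not been tested directly. Your installation may be adequate if it includes a same-species reference and passes its controls.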